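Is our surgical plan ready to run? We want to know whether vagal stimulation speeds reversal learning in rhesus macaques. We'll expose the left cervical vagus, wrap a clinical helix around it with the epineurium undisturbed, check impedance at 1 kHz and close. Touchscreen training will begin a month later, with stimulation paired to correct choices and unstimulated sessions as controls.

Best answer: Your plan treats a single visible cord as a single nerve, and its only check is electrical. When two pathways travel together, an electrode around them can drive both while making perfectly good contact. Comparing stimulation on with stimulation off won't distinguish them either.

The extra pathway here is the cervical sympathetic trunk. Humans keep it behind the carotid sheath, but in rhesus it usually lies against the vagus, and it is fused in perhaps a quarter of animals, although that estimate is rough. Capturing it can produce tachycardia where you'd expect slight slowing. I can't predict the effect on learning, but you could credit the vagus with a change that partly comes from sympathetic stimulation.

So revise the operation to separate the trunk first. Follow it under magnification along roughly 3 cm, since it can join partway. Dissect it off if it's distinct. Where it's merged, make an exception to your epineurium rule: gently open the common layer and part the nerves, leaving the fascicles unharmed.

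Before closing, test under propofol with spontaneous breathing. Use 30-second trains, because breathing takes about 15 seconds to begin slowing. Step up from 0.2 mA until respiratory rate reproducibly falls by more than 20%. Heart rate should barely move. If it climbs, inspect the coils for sympathetic tissue, reposition and test again.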